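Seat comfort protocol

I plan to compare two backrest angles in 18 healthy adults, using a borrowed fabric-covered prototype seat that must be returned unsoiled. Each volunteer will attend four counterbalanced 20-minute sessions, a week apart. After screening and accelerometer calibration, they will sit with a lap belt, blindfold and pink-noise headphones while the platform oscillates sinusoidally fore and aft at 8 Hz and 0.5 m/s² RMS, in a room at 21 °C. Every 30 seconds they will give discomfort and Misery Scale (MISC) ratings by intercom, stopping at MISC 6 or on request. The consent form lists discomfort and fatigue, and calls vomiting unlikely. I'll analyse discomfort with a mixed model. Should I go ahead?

The most costly surprise would be a volunteer vomiting on the borrowed fabric. Fore-and-aft oscillation, a blindfold and a sickness scale all suggest that possibility, and nausea can sometimes escalate faster than a stopping rule can catch it. However, motion sickness is driven mainly by frequencies below roughly 0.5 Hz, with sensitivity peaking near 0.2 Hz. At 8 Hz and 0.5 m/s² RMS, the platform moves only about 0.3 mm either side of centre, which is felt as vibration. Removing vision should add little sensory conflict. With ratings every 30 seconds and a stop at MISC 6, describing vomiting as unlikely is reasonable.

Injury or accumulated fatigue is another candidate. The backrest will transmit vibration to the trunk and head, but the magnitude is broadly comparable to road travel. Twenty minutes corresponds to an eight-hour equivalent of roughly 0.1 m/s² before frequency weighting, well below occupational action levels. Screened, healthy adults should tolerate this, and a week between sessions makes physical carryover improbable.

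The comparison could also mislead despite perfect platform calibration, because reclining changes how much vibration reaches the body. That difference, however, is part of the effect of backrest angle, as is any change in static comfort. It would matter only for a claim about mechanism. MISC scores will probably stay near zero, but discomfort is the analysed outcome, and this vibration should be clearly perceptible. Pink noise and the blindfold limit competing cues from the apparatus, while any distraction from frequent ratings applies to both angles.

None of these risks is strong enough to justify a change. Soiling appears very unlikely, and there is good reason for confidence that the design compares the two angles fairly under this vibration. Go ahead as planned.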